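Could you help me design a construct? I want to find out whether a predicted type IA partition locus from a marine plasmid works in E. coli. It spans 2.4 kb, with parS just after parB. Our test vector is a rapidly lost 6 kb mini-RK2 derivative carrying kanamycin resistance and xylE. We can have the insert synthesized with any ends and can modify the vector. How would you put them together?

I would design around the fact that one of your insert's products does not stay where it binds. A protein that migrates from its entry site into flanking DNA can turn down the genes it meets. When those genes maintain or report on the carrier, success can look like failure.

In your case, ParB would enter at parS, at the very edge of the insert, with trfA, the marker and xylE all within a few kilobases. Retention could read low and lead you to reject a correct prediction. Terminators will not stop ParB, and spacers are a gamble.

Order the insert as a lac operator, a cloning site, the complete operon with its promoter and any accessory genes, parS, another cloning site and a second operator. Use symmetric, high-affinity operators, and keep all the vector's functions outside them.

Then add lacIq to the backbone. With operators alone, a functional cassette can be lost from roughly nine cells in ten within 20 generations. Abundant LacI probably keeps the operators occupied and obstructs ParB, although that has not been shown directly. Grow the cells without IPTG, which would release the repressor, and compare against an empty vector with the same operators and lacIq.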